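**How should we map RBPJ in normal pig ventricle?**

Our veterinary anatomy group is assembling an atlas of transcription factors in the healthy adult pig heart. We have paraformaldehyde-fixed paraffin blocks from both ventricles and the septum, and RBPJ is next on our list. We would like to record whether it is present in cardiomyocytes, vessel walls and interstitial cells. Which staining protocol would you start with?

**Best answer**

Use a total-RBPJ antibody such as Cell Signaling's rabbit D10A4, after checking its suitability for pig. The rat monoclonal T6709 is a poor choice for an atlas because its staining reflects Notch activation. It leaves resting adult mouse myocardium almost empty although the protein is there, so your map could wrongly omit whole cell populations.

Begin with heat retrieval at pH 9, quench endogenous peroxidase, and block using 5% BSA. Try the primary at 1:300 overnight at 4°C, followed by an hour in peroxidase-conjugated secondary at room temperature. If you amplify, titrate toward 1:2,000. Look for crisp nuclei with only weak cytoplasmic color, and use mouse anti-α-actinin in a double stain where cell identity is unclear.

The distinction rests largely on qualitative mouse staining, and reports vary among laboratories, so test it in pig. Run normal mouse heart and a no-primary slide beside your first sections, ideally comparing both clones. If only the mouse stains with D10A4, investigate cross-reactivity and fixation before recording RBPJ as absent.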